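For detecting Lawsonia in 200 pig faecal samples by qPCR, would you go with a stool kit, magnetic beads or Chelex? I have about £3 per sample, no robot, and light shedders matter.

I'd use magnetic beads, choosing a kit designed for faeces with an inhibitor removal step, and run it by hand with a 96-well magnet and a multichannel pipette. Bulk pricing can come close to £3, but get a quote that includes plastics, and borrow the magnet if you can.

Stool column kits perform well but usually exceed your budget, so choose one only if you get a good discount. Chelex is cheapest, but it leaves inhibitors behind, and diluting them out loses the light shedders. It is only suitable for finding heavy shedders.

Mix each sample thoroughly, take about 200 mg or the kit's limit, lyse with heat and proteinase K, and pellet the debris before binding. Remove all the ethanol after washing and elute in 50 to 100 µl. Run 5 µl in duplicate in a 25 µl probe assay with an inhibitor-tolerant mix. Spike an internal control into the lysis buffer and include extraction blanks in every batch. If the control is more than about two cycles late, retest at 1:5 or re-extract.

Before committing, spike negative faeces with a dilution series of a known positive and compare a dozen extractions against a stool kit, using trial packs if available. Avoid pooling, which dilutes weak positives, and keep a frozen aliquot of each sample for repeats.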